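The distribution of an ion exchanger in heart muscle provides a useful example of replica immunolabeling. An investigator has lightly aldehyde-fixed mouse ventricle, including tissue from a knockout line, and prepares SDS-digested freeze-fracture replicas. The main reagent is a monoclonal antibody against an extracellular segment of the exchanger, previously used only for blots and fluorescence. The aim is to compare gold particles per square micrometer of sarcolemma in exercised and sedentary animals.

The usual first move is to photograph the exoplasmic face (E-face), where extracellular epitopes normally label. This risks missing essentially all the signal, because the immunogen does not guarantee the side. In aldehyde-fixed rodent brain, the Kv4.2 antibody K57/1 specifically labels the protoplasmic face (P-face), although its immunogen is an extracellular loop. This unexplained behavior rests on limited qualitative evidence and cannot be assumed for other antibodies. Each reagent and preparation therefore needs its own check.

1. Survey both faces in a pilot and record their gold densities separately. This is the decisive step.
2. Label parallel replicas with an antibody against an intracellular region of the exchanger, and compare face and distribution.
3. Confirm the side in permeabilized sections using immunogold or peroxidase.
4. Process knockout ventricle identically. Accept unexpected P-face labeling if it disappears there and matches the second antibody.
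5. Compare the exercise groups on the validated face.

Report the predicted epitope and the observed face separately. Loss of label in a knockout shows dependence on the protein, but neither identifies the epitope bound nor revises the native topology.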